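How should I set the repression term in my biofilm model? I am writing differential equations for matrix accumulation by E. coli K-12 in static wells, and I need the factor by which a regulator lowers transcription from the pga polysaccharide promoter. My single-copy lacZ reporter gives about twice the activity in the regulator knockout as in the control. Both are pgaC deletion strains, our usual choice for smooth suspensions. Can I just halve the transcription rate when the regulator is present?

Not yet. Your model describes cells that make the polysaccharide, and your ratio comes from cells that cannot. If the two mutations interact, sharing the pgaC deletion does not cancel its influence. Nearly no repression can then appear twofold, and your model would contain a control step that hardly operates.

Build the same reporter pair with pgaC intact. Grow all four strains together in the static conditions you are modelling. Disperse film and liquid together, read OD600 from that suspension, and check against total protein if clumps persist. Calculate Miller units = 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

Divide your unrepressed rate by the intact mutant/wild-type ratio, carrying its confidence interval through the simulations. Check the absolute difference too. If the ratio is close to one, drop the term and investigate other matrix outputs.

Separately, test the interaction by two-way ANOVA on log activity. This distortion rests on limited evidence from another species, so your factor may survive, and that comparison will tell you.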